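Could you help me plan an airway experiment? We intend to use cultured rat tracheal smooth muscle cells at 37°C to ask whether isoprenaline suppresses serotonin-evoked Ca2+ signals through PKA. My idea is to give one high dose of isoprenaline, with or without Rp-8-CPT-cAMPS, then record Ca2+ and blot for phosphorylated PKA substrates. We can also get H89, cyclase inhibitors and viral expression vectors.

The most important change is to replace your single dose with a full concentration series. In cultured human aortic smooth muscle cells at 20°C, this antagonist partly reduces PGE2-evoked phosphorylation and abolishes that evoked by 8-Br-cAMP, yet maximal Ca2+ suppression is unchanged. The curves simply move about threefold rightward. A top dose alone would miss PKA's substantial role there. Whether your cells, receptor and temperature behave similarly is unsettled, so start with a check.

1. Run the blot and Ca2+ assay on sister wells, with and without 1 mM Rp-8-CPT-cAMPS. Include basal conditions, half-maximal isoprenaline, maximal isoprenaline and an 8-Br-cAMP dose that matches the agonist's phosphorylation. Write a separate prediction for each assay. Fainter bands with intact maximal suppression show that your readouts separate.

2. Collect complete isoprenaline curves in both conditions, extending them until each levels off. Report the maxima and ΔpIC50, calculated as control minus inhibited. The fold shift is 10^ΔpIC50, so a difference of 0.3 would mean about twofold.

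3. Inhibit PKA at another site. H89 at 10 μM is a convenient cross-check, but it also inhibits other kinases. Confirm dependence with the virally expressed inhibitor peptide PKI against an inactive mutant. Both inhibitors lower phosphorylation and maximal suppression by PGE2 in the aortic cells.

4. Verify PKI delivery by blot. The aortic benchmark is a loss of about half the VASP phosphorylation at 100 nM PGE2, so establish the corresponding drop for isoprenaline.

5. If you inhibit cyclase, start with 1 mM SQ 22536 plus 200 μM DDA. Include submaximal agonist doses, and confirm that both cAMP and phosphorylation fall. An unmoved curve would not prove that cAMP saturates PKA locally, because the relevant substrate might need little PKA activity.

Run the sister wells and full curves first, then base your verdict on PKA on the functional comparison between PKI and its mutant.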